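Can the act of measuring remove the thing you meant to measure? To learn which leaf cell an aphid feeds from, you freeze it with its mouthparts inserted. Pour liquid nitrogen straight onto it, though, and the stream tends to carry off the insect, mouthparts and all. Your marker is gone.

Or take a biosensor that follows binding by mass. Adding a small antigen can apparently free some of the singly tagged antibody fragments meant to catch it. Nobody knows why, but the falling signal makes the binding look shorter-lived. Both procedures ask more of an attachment than setting up ever did.

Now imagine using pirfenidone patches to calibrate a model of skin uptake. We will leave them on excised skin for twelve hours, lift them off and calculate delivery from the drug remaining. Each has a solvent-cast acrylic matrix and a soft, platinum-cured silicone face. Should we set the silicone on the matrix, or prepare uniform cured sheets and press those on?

Our aphid is the silicone, and lifting the patch is our stream of nitrogen. A pressed-on sheet can stay with the skin, and any drug in it gets counted as delivered. You can shelter an aphid behind its leaf, but you cannot spare a patch its removal. As with the biosensor, you want a firmer attachment.

So spread the silicone uncured and heat it on the acrylic, where it probably anchors while still fluid. To avoid an incomplete cure, bring the matrix below 1% residual solvent first, and lay down 15 to 20 milligrams per square centimetre. Ten is on the edge. Heat at 80 °C for twenty minutes, then peel a few trial patches and make sure that all the silicone comes with them.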